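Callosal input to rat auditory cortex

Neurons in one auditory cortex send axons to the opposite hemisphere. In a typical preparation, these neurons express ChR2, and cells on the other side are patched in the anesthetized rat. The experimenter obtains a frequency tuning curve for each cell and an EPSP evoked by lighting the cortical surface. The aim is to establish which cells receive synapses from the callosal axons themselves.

The test is whether the EPSP survives when spikes are blocked. In slices, tetrodotoxin (TTX) silences all evoked release, and 4-aminopyridine (4-AP) is added to recover the direct component. In the living brain, strongly illuminated terminals continue to release in TTX alone, so routine 4-AP adds a needless convulsant.

Begin by measuring amplitude and latency with 2 ms flashes of about 20 mW over a spot 400 µm wide. Next, apply 1 mM TTX topically. This is about a thousand times the bath dose, because less might spare deep relay neurons. Once injected current fails to elicit spikes, deliver identical flashes and score persisting EPSPs as monosynaptic. Verify some with topical 20 mM NBQX and 30 mM AP5, and exclude locally labeled somata histologically.

About 15 cells serve to set a baseline latency boundary, typically around 5 ms. If the separation is clean, later cells need only a latency measurement under the same light.

These settings derive from mouse motor cortex, so try them on a known direct connection in the rat. Should it fail, examine illumination and expression before considering 4-AP.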